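Dear colleague,

Seeing slow brain waves reverse polarity in a rat pup's cortex, a hurried physiologist might label that spot an upper layer, as in adults. It is really much deeper, since the middle layers' synaptic currents are immature and a deep generator dominates.

Microscopists stumble similarly when they set laser power for StayGold monomers from purified-protein brightness. In zebrafish embryos the proteins fall short of that promise, for unknown reasons. Each has trusted a yardstick from a different population, which brings me to your project.

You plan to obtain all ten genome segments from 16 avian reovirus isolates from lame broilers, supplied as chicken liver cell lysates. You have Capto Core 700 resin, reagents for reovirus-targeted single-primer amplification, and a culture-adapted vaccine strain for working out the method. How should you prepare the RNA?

Your vaccine would be the adult rat or the purified protein. Possibly because its titer is higher, it can give mostly viral reads with resin and amplification alone, persuading you to adopt a method too weak for your isolates.

They would typically give 1–5%. Host rRNA depletion usually takes them beyond 50%, so include it from the start. Treat clarified lysate twice with resin and extract the unbound fraction. Before reverse transcription, anneal probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove probes with DNase I and bead-purify. Then amplify, and judge the method on a few broiler isolates.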